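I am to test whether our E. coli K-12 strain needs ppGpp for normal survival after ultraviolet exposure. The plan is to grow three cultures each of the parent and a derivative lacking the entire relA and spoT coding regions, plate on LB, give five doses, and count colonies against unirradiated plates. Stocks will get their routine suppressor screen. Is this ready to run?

One strain serves as my zero, so I should ask whether it really is one. A supposedly disabled system can keep enough activity to protect cells, making the function look dispensable. That is probably why the traditional polymerase Site 1 mutant, which retains most of its guanine pocket, is much less damage-sensitive than one lacking base recognition. With that allele I would want binding measured before believing a mild result.

But there has to be something left to do the work. RelA and SpoT are this organism's ppGpp synthetases, and both coding regions are gone. No weakened enzyme remains to supply a trickle, and my question concerns the nucleotide as a whole, whichever site it acts through.

I will run the five doses as written and compare surviving fractions.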